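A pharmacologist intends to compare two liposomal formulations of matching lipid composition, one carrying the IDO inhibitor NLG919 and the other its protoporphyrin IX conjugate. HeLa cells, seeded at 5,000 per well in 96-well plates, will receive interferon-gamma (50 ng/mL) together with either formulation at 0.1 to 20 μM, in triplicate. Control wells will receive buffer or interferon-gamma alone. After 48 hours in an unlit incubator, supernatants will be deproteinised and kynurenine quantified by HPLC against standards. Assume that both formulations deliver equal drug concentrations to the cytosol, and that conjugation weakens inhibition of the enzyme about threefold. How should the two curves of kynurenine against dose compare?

I'll begin with where the kynurenine comes from. Interferon-gamma induces IDO1 in HeLa cells, the enzyme oxidises tryptophan, and kynurenine accumulates in the medium. With equal cytosolic delivery, an inhibitor that is three times weaker needs about three times the dose to have the same effect.

Could cell loss imitate inhibition? Interferon-gamma can slow or kill some HeLa cells, partly through tryptophan depletion, but its dose is the same in both series and in the interferon-only control. Any relief of that depletion follows IDO inhibition, so it should preserve the spacing between the curves. The lipids also match. The porphyrin is the real difference, but its toxicity depends largely on light, and these cells spend 48 hours in the dark. To erase a threefold shift, the conjugate would have to remove roughly a third to a half of the producing cells at doses around the midpoint. I find that unlikely with brief handling in subdued light. Some toxicity at 20 μM is conceivable, but kynurenine should already be low there.

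I also wonder whether the range will capture both midpoints. I'd roughly expect NLG919 to give half inhibition somewhere between a tenth of a micromolar and a few micromolar in cells, depending on release from the liposomes. At the potent end its upper plateau would be poorly sampled, but the interferon-only wells anchor that level and the separation would still show.

I therefore expect two falling curves of similar shape, with the conjugate's shifted about threefold to the right, or half a log unit. Conjugate wells will contain more kynurenine at matched intermediate doses, and the curves will converge towards the buffer baseline at high doses, with the conjugate perhaps still slightly above at 20 μM.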